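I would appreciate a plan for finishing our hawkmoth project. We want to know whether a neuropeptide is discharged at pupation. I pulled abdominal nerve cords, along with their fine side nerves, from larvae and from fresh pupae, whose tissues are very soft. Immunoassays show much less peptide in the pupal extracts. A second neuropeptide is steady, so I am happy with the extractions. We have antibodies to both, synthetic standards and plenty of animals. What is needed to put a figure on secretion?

First establish that you collected the same structures at both stages. Insects can store peptides in release sites on fine nerves, which may stay behind in a soft pupa. A reference spread along the cord would hardly register that loss. Crab pericardial organs have this problem: losing the regions rich in ecdysis-triggering hormone can imitate roughly 95% depletion while widespread peptides stay steady. Whether your cords behave similarly needs checking.

1. Stain whole mounts with both antibodies, preserving the side nerves. Accept the second peptide as a dissection control only if it occupies the same regions as the target. An evenly distributed target would make tissue loss much less worrying.

2. Inspect every new cord for the target-rich structures before extracting it. This matters most. Reject incomplete cords by anatomy, never by assay value, tally rejections for each stage, and state what tissue each amount represents.

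3. Within the larval stage, compare complete cords with cords whose target-rich parts you have cut away. If cutting produces pupal values, the existing extracts cannot establish depletion.

4. Collect verified complete cords immediately before and after ecdysis, and calculate 1 − (content after / content before). Stain a separate set to see whether the terminals are still present but emptied.

5. Sample hemolymph at closely spaced stages through ecdysis. Confirm by HPLC that the immunoreactivity elutes with your synthetic standard, because nonspecific material raises apparent titers.

6. Multiply peak concentration by hemolymph volume, using 1 nM = 1 pmol/ml. This tells you whether the stores could supply the peak. It ignores clearance, so it cannot give the fraction secreted.

If you cannot confirm that the cords are complete, publish the recovered amounts without a depletion or secretion percentage, and explain that poorer tissue recovery from pupae could account for them.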